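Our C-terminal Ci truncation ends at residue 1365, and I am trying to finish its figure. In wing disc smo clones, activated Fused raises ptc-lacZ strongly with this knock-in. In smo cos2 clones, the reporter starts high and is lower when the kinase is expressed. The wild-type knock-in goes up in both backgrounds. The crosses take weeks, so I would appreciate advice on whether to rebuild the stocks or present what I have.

This pattern arises when Ci loses a Fu site cluster, and your truncation removes S1382. With Cos2, such variants can respond strongly. Without it, Fu still stimulates intact Ci but often inhibits them, for unknown reasons. Your data give no reason to rebuild.

Present both backgrounds. Divide clone intensity by the same experiment's wild-type border intensity, then plot activity with Fu minus activity without it, tested two-sided. Stain full-length Ci to exclude reduced abundance. Because the evidence is limited and truncation removes other residues, confirm the attribution with point mutants.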